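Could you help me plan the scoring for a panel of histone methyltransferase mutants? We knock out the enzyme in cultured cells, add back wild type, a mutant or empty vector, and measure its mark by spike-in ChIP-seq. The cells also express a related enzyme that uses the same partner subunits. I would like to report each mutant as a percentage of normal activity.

Add an arm rescued with catalytically dead enzyme, and make that your zero. Choose an active-site substitution away from binding surfaces.

Knockout can let a paralog accumulate. EZH1 protein, for example, can rise when EZH2 is lost and fall when either active or inactive EZH2 returns. Empty-vector cells may therefore carry background methylation that your rescued cells lack, and subtracting it penalizes weak mutants most.

1. Prepare all arms in parallel, including control-guide cells, and sort the rescues for matched, near-endogenous expression.
2. Confirm each construct's expression by western blot and assembly by co-immunoprecipitation. Flag failures and compare them with empty vector, since their signal may come from the paralog.
3. Check that wild-type rescue resembles the control-guide arm and that paralog levels match across rescues.
4. Sum the normalized signal, S, over fixed target regions.
5. Within each replicate, calculate activity (%) = 100 × (S_mutant − S_dead)/(S_WT − S_dead).

The evidence for this baseline shift is narrow and correlative, so score empty vector too. If it coincides with dead rescue, either zero will do.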